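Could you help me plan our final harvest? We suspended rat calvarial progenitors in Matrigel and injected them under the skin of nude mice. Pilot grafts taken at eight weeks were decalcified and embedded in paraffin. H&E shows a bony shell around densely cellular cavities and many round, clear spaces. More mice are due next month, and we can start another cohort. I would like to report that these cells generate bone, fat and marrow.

Stain the clear spaces for perilipin and lipid before you call them fat. Paraffin processing empties adipocytes, but pockets of leftover Matrigel can look equally round and empty, even at eight weeks. H&E could therefore suggest a lineage your cells never produced.

1. Start perilipin staining on the pilot blocks now. At the next harvest, reserve tissue for frozen sections and Oil Red O, which cannot work once solvents have removed the lipid. Process a fat-containing control identically, including any decalcification.

2. Accept spaces as adipocytes when they have perilipin-positive rims, backed by lipid staining. If both stains fail in the graft but work in the control, report non-adipocytic spaces, probably residual gel. That identification is by exclusion, and it does not show that your cells are incapable of making fat.

3. Check the cellular cavities, since inflammation also packs spaces with cells. Compare them with femoral marrow, looking for megakaryocytes, erythroid, granulocytic and lymphoid precursors, and sinusoids holding red cells. Endomucin-positive vessels and CXCL12-positive stroma strengthen the case.

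4. Keep some grafts fresh for flow cytometry. Look for lineage-negative, Sca-1-positive, c-Kit-positive cells, and resolve myeloid and erythroid progenitors with CD34 and CD16/32. Record enough events to detect roughly one cell in a thousand.

5. Harvest the new cohort at about two days and at one, two, four and eight weeks. Early neutrophils and macrophages should recede while progenitors persist. Look for cartilage at one to two weeks, before bone replaces it.

6. Establish origin by co-staining rat RT1a with osteopontin or collagen II, and use mouse-specific CD45 for blood cells. Expect rat skeletal tissue around mouse hematopoietic cells.

Credit your cells only with tissues confirmed in both identity and origin. If the cavities pass these checks, call them "marrow-like." Claiming a functional stem cell niche would take long-term reconstitution assays.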